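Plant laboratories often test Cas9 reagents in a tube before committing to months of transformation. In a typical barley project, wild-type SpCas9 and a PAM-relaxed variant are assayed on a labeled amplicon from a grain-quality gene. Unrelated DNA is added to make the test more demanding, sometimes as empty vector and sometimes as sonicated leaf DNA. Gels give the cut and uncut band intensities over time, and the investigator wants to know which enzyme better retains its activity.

The source of background DNA is an experimental variable in its own right. Equal weights of vector and genomic fragments contain comparable numbers of PAMs, yet the fragments can be much more inhibitory. At around 0.6 mg/mL, plasmid typically slows wild-type a few-fold and relaxed variants by tens to hundreds of times. Sheared genomic DNA can instead hold wild-type to a low plateau, with little extra slowing of its early phase, and abolish detectable cutting by relaxed variants. A single-dose comparison of rates thus overlooks the first effect and cannot quantify the second.

Begin by reacting each enzyme with an equimolar amount of target. The endpoint estimates the active fraction, which may be only about half.

The essential step is to give each background its own dilution series. With 100 nM ribonucleoprotein and 10 nM amplicon, suitable doses are 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Retain the lowest doses, since even 0.01 mg/mL plasmid can slow a relaxed variant roughly tenfold. Mix the DNAs before introducing enzyme, and collect samples from the first seconds through two hours. When no product appears, dilute the background before prolonging incubation.

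Express product as a fraction of all target in the lane, and fit

Y = A₁(1 − exp(−k₁t)) + A₂(1 − exp(−k₂t)).

One term suffices when the second is poorly determined. Always estimate and report the amplitudes, because rescaling to the final point makes a reaction that stops at one fifth look complete. Compare enzymes in the same background at a dose where both cut measurably, and describe baseline traces by their detection limit.

Finally, repeat with a second guide and examine binding by gel shift with catalytically inactive enzyme. A loss of bound target supports sequestration.

These expectations rest on one plasmid and sheared salmon sperm DNA, and their cause remains open. The titration establishes what barley fragments do, but does not predict behavior in intact DNA or chromatin.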